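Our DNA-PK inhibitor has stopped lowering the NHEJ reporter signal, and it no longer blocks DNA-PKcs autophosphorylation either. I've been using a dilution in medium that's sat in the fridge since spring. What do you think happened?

Your working dilution has most likely gone off. Over months in medium, an inhibitor can degrade, precipitate or stick to the tube, and losing both readouts fits with too little active drug.

Discard it and dilute from a frozen DMSO stock on the day, keeping DMSO at about 0.1%. To confirm, pretreat cells with fresh inhibitor or vehicle for an hour, give 10 Gy or your usual damaging agent, and blot for phospho-S2056 and total DNA-PKcs 30 to 60 minutes later. Include an undamaged control.

If the fresh dilution also fails, check the stock for crystals, then make a new one from powder or a new lot. Use dry DMSO, since absorbed water lowers solubility, and store single-use aliquots at -80°C.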